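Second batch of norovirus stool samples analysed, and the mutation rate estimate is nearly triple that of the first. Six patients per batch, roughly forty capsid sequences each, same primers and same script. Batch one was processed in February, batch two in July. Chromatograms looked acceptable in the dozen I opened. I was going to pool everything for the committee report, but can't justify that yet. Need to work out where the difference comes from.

My first suspicion is that one or two July patients are carrying the difference, so I'll start by calculating the estimate per patient, with raw mutation counts. With only six per batch, a mixed infection or a long-term shedder could triple the average. If the estimate rests on a handful of events, it could also be chance. Bootstrapping by patient will show whether there's a gap to explain.

If a few patients stand out, I'll build a tree of both batches and check genotype, time since onset and immune status. Two distinct clusters within a patient would suggest coinfection or contamination, and those lineages need separating. I also need to confirm that the script uses each patient's own consensus and counts shared changes once, since a fixed reference would inflate the rate for a more distant July strain.

If all six are raised, processing is the likelier cause. I'll compare the February and July records for polymerase, reverse transcriptase, cycle number, template dilution and storage. A switch to a non-proofreading enzyme would give scattered singletons, mostly transitions, with no preference for third codon positions. Real diversity should lean synonymous.

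Base calling is still possible, because a dozen acceptable traces say little about the specific calls being counted. I'll open the traces at twenty or thirty July mutations, looking for mixed peaks and clustering near read ends, then rerun both batches from raw files with identical trimming.

Failing an answer from the existing data, the deciding experiment is to re-extract two stools from each batch and process them side by side, ideally with a clonal transcript to measure background. If the gap persists, it belongs to the samples. If it closes, it came from processing, and the affected batch needs repeating.

For the committee, I'll show per-patient estimates labelled by batch, with an interval for each batch, and pool only once a technical difference is ruled out or corrected.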